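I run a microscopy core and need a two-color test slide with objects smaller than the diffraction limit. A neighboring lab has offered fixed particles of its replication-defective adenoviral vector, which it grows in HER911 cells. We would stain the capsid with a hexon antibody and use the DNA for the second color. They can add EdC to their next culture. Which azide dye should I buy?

Particles carry only the label that their producer cells incorporate, and HER911 cells put too little EdC into adenoviral DNA to be useful. Any azide would probably leave your second channel blank. Ask for 50 µM 5-vinyl-2′-deoxyuridine from hour 4 of infection to harvest, after a coverslip pilot in those cells. Detect it with acridine orange–6-methyl-tetrazine, whose intercalation gives it the speed that ordinary tetrazines lack. Apply it fresh to fixed particles at 50 µM in PBS for 4 hours at 37°C. Keep hexon far-red, and score labeling against identically stained unlabeled particles.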